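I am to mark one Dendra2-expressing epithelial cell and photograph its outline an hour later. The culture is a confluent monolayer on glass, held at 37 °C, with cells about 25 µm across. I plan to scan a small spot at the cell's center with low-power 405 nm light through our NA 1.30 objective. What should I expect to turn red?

I am picking one cell from a crowd with light that acts on its own. Such light works on the way to the focus and beyond it, so anything responsive along that path can change. In packed tissue, this reddens cells above and below the target, which is the reason for using primed conversion, with weak blue and strong red light together.

But that error needs other expressing cells in the cone. My monolayer has glass beneath it and medium above it, and the cone stays within one broad cell. I expect only that cell to turn red. I will use 405 nm as planned and take the picture an hour later.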